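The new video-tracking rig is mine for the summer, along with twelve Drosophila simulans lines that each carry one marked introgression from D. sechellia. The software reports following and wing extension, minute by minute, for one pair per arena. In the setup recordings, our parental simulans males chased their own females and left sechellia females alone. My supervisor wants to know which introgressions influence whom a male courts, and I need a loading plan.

Most people would fill the arenas with females of the two species and compare every line with the parental stock. I doubt that would reveal much. If sechellia females put males off in several independent ways, an introgression could remove one objection and still produce no wing extension. Better tracking can't recover behavior that never happens.

F1 females might weaken those cues enough for one segment to show. That idea has only slim support, from melanogaster duplications, so my first runs must test it here.

I'll cross the species, then film parental males and a few lines with sechellia, F1 and simulans females. I need the hybrids to be courted sometimes while remaining clearly second choice. I'll check cuticular extracts for the sechellia pheromone, 7,11-heptacosadiene, because a target without the donor cue is useless. Males with the whole donor chromosome, or sechellia males if that stock is unavailable, should favor F1 over simulans females. If my lines already court sechellia reasonably often, I can skip the hybrids.

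For the screen, every line gets equal numbers of F1 and simulans arenas. I'll reduce each 30-minute track to yes or no, with yes meaning courtship in at least three minutes. Roughly 80 males per female type per line should reveal a large reversal, around 25 to 30 points.

The parental stock makes a poor yardstick, since markers or foreign DNA could make carriers sluggish toward everyone. My script will therefore compute, within each line, the share courting F1 minus the share courting simulans. It will run Fisher's exact test on those counts and Holm-adjust the twelve P values. I'm after positive differences, with the other introgression lines showing what is ordinary.

I'll reserve the final week for testing hits on simulans females coated with pheromone or solvent only. Lines showing nothing get recorded as "no effect detected", without excluding their regions.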